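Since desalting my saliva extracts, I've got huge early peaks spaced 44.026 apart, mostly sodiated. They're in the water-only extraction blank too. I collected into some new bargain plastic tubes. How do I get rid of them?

That spacing is polyethylene glycol or a PEG-based surfactant, and the blank shows it comes from your procedure. The new tubes are the first suspect, followed by the desalting cartridges, then any filters or detergent-washed glassware.

To separate them, run four blanks: your elution solvent alone, solvent left in a bargain tube for the usual contact time, solvent in a trusted tube, and solvent passed through a cartridge straight into a clean glass vial. Concentrate them as you would samples, and inject the plain solvent first to reveal any carryover or solvent contamination.

If it's the tubes, switch to virgin polypropylene from a reputable supplier and test each lot. Solvent-rinsed glass also works, though it can add sodium. If it's the cartridges, prewash with five to ten bed volumes of methanol, if compatible, then your elution solvent, and equilibrate as usual. Change lot or brand if that fails.

Before rerunning, flush the injector and column to waste with strong solvent, and clean the source inlet if the series persists in solvent blanks.

Re-extract from stored saliva if you can, provided it wasn't kept in those tubes, because removing PEG usually costs analytes too. For irreplaceable extracts, divert the early peak to waste or adjust the gradient to separate it. Blank subtraction won't correct the ion suppression, so treat coeluting compounds cautiously.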